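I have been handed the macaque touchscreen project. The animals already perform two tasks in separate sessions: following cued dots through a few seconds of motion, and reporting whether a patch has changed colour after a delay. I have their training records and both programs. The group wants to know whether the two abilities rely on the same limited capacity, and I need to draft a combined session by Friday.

My easiest option is to paste the motion into the colour delay. But then the colours would have to outlast the whole tracking task, and an animal favouring the dots could lose only memory accuracy. I might call tracking independent because of my own schedule. Matching difficulty or taking the tracking response first would not rescue that.

So the two tasks must begin and end together, with the question revealed last.

1. I will show the colour patches and ringed targets among black dots simultaneously, for about 1.2 seconds.
2. The rings will vanish and the patches will stay in place, turned white, while the dots move. All objects will remain at least 2.5 degrees apart.
3. At the stop, I will ring one dot and restore the colours in the same frame. The dot will be a target half the time, and one colour will be new half the time.
4. Only then will a learned symbol request one randomly selected judgement. Rewards will be equal for both tasks.

Single-task blocks will look identical, with a trained cue indicating the relevant set. Beforehand, I will calibrate speed and patch number for each animal, using about 50 widely spaced and 50 near-threshold trials per task. I will aim for 70% correct, allowing for improvement to around 75%, since spare capacity could mask a cost.

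I need roughly 250 responses per task and load per animal. Each gets its own logistic regression with task, load and their interaction. Each cost is logit(single) minus logit(dual), with logit(p) = ln[p/(1−p)].

These settings rest on limited human evidence, so I must pilot them, watch for ceiling performance and compare the animals' directions of effect. A one-sided cost will send me back to timing and priority. Two costs will show interference without telling me whether encoding or storage is shared.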